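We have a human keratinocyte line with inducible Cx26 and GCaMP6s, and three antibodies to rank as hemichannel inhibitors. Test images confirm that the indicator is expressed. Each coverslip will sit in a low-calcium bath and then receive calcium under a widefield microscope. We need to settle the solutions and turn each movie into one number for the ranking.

Begin with what generates the light. Low Ca2+ opens hemichannels. Returning Ca2+ produces a spike within 20 seconds, probably from entry before the channels shut. A broad wave then peaks at 2–3 minutes, possibly reflecting release from internal stores.

Area is roughly height multiplied by duration, so the long wave supplies most of the signal an antibody can suppress. It follows that the bath must preserve this wave. Gating curves would favor 20 µM Ca2+ over 60 µM, but that reduction can abolish the wave, leaving little area with which to rank anything. Store-operated entry cannot be relied on to replace it.

This reasoning leads to the following procedure.

1. Induce for about 24 hours, because uncontrolled expression of leaky channels kills cells.
2. Hold confluent coverslips in 60 µM Ca2+ for 15 minutes at room temperature. In a pilot, also try concentrations on either side, and adopt whichever best separates blocked and unblocked responses. The threshold is poorly established and the mechanism untested.
3. Image at one frame per second. Take 20 seconds of baseline, bring Ca2+ to 2 mM, and continue for ten minutes. The wave needs more than roughly 0.5 mM.
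4. Add about 0.4 µM ionomycin. A peak clearly above both earlier peaks shows that the indicator had headroom. Use each coverslip once.
5. Subtract each cell's baseline F0 and average to obtain ΔF(t). Calculate A = ∫ΔF(t) dt / (peak ionomycin ΔF), integrating from Ca2+ addition until just before ionomycin.
6. Run the antibodies alongside untreated cells, uninduced cells, 100 µM flufenamic acid and, ideally, a known selective blocker.

Accept the ranking only if untreated cells show both phases. Otherwise, check the starting and final Ca2+ first. A may be nonlinear in channel activity, and if an antibody pushes traces below baseline, A no longer represents Ca2+ load and needs a dye uptake cross-check.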